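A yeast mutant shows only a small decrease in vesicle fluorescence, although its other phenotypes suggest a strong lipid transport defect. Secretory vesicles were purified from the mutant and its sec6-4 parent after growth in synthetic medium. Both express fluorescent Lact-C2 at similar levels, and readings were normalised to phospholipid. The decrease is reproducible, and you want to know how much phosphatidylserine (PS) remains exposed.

**The likely cause is signal that does not depend on PS.** It adds to both strains' readings, so their ratio hides much of the loss. In synthetic medium it can make up about two-thirds of the parent's signal, shrinking apparent losses about threefold. Its size is poorly established and its cause unknown, so measure it yourself.

**Repeat the experiment with a PS-free reference.**

1. Put the same probe into sec6-4 cho1Δ cells, which cannot synthesise PS. Culture them beside the other two strains in identical medium, giving all about 1 mM ethanolamine. Never reuse a background from a different medium. A probe mutant that cannot bind PS is a useful extra control.
2. Choose rich medium if you can, because its background tends to be much lower. Check survival after warming, as fragile mutants may need synthetic medium.
3. Hold the cultures at 37 °C for two hours. Spin the spheroplast lysate at 13,000g, collect membranes from the supernatant at 100,000g, and float them through 15–30% Nycodenz. Include 0.1 M NaCl, although salt will not remove all background.
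4. Measure fluorescence and phospholipid phosphate across the gradient. Locate the lipid peak that contains Pma1 and appears only after warming. Take fluorescence per phospholipid there and in the flanking fractions.
5. Compute (mutant − PS-free) / (parent − PS-free) separately for each independent preparation.
6. Give the uncertainty, which will be wider than before, and compare the mutant statistically with each control.

**Interpret the result within its limits.** Report "no detectable exposed PS" if the mutant matches cho1Δ. Draw no conclusion if the controls overlap or there is no clean low-density vesicle peak. The formula presumes a common background and linearity above it, and neither is proven. Telling poor flipping from poor supply also takes a measurement of total vesicle PS.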